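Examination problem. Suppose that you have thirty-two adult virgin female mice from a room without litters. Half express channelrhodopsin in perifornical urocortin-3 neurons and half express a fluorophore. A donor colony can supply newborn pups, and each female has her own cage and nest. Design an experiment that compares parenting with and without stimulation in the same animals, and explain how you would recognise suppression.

Answer. Testing the same animal repeatedly is awkward when each test is also a lesson. What she learns early may change her later response to treatment, so the conditions cannot be assumed to be interchangeable.

Here every pup test offers practice at parenting. If the first is unstimulated, a virgin can become parental in a way that later activation of these neurons fails to override. This probably reflects learning, and rests on little direct evidence. Beginning with a baseline nevertheless risks a false conclusion that the neurons have no effect, and counterbalancing exposes half the animals to that risk.

I would keep the females pup-naive, accustoming them only to the room and tether. Both groups would then receive laser ON, OFF and ON at one-day intervals. Each test would use two pups aged one to four days, placed opposite the nest, and last five minutes from first snout contact unless a pup was bitten. I would record pups retrieved, latency and time in the nest with pups, censoring latencies for non-retrievers.

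The design cannot separate acute from cumulative effects of stimulation. I would recognise suppression as a group-by-session interaction, with controls improving throughout and stimulated females deteriorating mainly in the second ON session.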